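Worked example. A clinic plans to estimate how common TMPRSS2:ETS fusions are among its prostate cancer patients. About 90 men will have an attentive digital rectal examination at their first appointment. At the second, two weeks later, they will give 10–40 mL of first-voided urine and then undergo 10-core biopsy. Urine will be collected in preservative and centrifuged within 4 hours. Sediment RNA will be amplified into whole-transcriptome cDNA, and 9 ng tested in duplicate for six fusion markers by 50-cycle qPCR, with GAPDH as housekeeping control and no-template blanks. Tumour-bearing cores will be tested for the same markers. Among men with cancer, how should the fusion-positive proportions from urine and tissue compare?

Let's ask how fusion RNA gets into the urine. An attentive rectal examination presses prostate cells and secretions into the urethra, and the first portion of the next void washes them out. Here the examination happens two weeks before collection, so that material is long gone. The biopsy comes after the urine and can't help either. We are effectively testing unmassaged urine, which relies on much sparser spontaneous shedding.

Would that loss be large enough to matter? Tumour cells are a small minority of the sediment even after massage, so many samples could now contain few or none. Preservative protects only what was collected, and neither whole-transcriptome amplification nor 50 cycles can recover an absent template. GAPDH will still look fine, because urothelial cells and leukocytes supply it, so we would score inadequate samples as true negatives.

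Working the other way, urine can reveal a fusion-positive focus that the needles missed. That might add a few positives, but it also depends on shedding and is unlikely to offset the loss.

We should therefore expect the urine proportion to be clearly lower than the tissue proportion. Tissue might be positive in roughly half of cancers, depending on ancestry, while the size of the urine shortfall can't be fixed in advance. We should collect first-catch urine immediately after an attentive examination at the second visit, before biopsy, and require a prostate transcript such as KLK3 before accepting a negative. As the plan stands, the tissue gives the better prevalence estimate.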